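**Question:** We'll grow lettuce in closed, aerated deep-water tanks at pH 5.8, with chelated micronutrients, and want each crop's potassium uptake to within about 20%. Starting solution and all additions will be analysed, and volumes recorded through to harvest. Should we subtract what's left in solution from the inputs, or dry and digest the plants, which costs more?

**Best answer:** People often fear that potassium will slip in uncounted with the pH adjuster, but analysing all additions covers that.

Subtraction does treat everything that vanishes as absorbed, and it overshoots if there is another substantial way out. Manganese is the known offender in tanks like yours. Sometimes over half of what leaves the solution can't be found in the plants, so its uptake needs tissue analysis.

You're measuring potassium, though. It stays soluble in these conditions, isn't volatile and can't be oxidised into a deposit. Budgets for most nutrients in this system close within about 10%, comfortably inside your tolerance.

Take the cheaper route. Total the potassium supplied, subtract final concentration times final volume, and report the result as uptake.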